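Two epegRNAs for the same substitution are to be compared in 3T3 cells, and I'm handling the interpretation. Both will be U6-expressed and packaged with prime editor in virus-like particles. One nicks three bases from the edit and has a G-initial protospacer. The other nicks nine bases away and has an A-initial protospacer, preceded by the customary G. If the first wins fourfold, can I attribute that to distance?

Only one contestant carries an accommodation for the machinery that makes it. In a brief contest with no resupply, even a modest burden can decide the outcome, and the variable of interest gets the credit.

Here the distant guide has a 21-nucleotide spacer, whose overhang probably impairs loading. That would favour the nearer nick, just as I'd expect distance to do.

So I couldn't make the attribution. In particles, an extra 5′ G alone can produce a three- to fivefold gap at some targets. I'll have the second guide remade at 20 nucleotides, both with its own A and with G substituted, and confirm that neither construct gains a base. Then I'll compare all four at matched doses short of saturation, and consider distance or sequence effects only for a gap that remains between 20-mers.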